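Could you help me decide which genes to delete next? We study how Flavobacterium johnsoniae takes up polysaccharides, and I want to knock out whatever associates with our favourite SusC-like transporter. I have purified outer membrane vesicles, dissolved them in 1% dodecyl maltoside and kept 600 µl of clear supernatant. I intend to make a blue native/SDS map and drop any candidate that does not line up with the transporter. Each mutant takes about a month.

Your shortlist will only be as good as the native separation. Loaded directly, this supernatant may smear, possibly from excess membrane lipid, and you could discard real partners. Spinning again is unlikely to help.

1. Set aside 200 µl untreated, and work cold throughout.
2. Dilute the remainder roughly tenfold with native buffer containing 0.5% dodecyl maltoside. Return it to 400 µl on a regenerated cellulose concentrator with a 100 kDa cutoff, trying short spins at 3,000 × g. This is the step that matters most.
3. Wash half again, using 0.1% detergent.
4. Assay all three samples and load equal protein, adding G-250 at the last moment to a quarter of each detergent concentration.
5. Adopt the mildest treatment giving tight, aligned spots without new subcomplexes, and examine the filtrates for lost candidates. This comparison matters because the evidence is limited and lipid removal has not been measured.
6. Identify the proteins aligned with your transporter, and delete first those that recur in an independent preparation. Leave anything that still streaks on the undecided list.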